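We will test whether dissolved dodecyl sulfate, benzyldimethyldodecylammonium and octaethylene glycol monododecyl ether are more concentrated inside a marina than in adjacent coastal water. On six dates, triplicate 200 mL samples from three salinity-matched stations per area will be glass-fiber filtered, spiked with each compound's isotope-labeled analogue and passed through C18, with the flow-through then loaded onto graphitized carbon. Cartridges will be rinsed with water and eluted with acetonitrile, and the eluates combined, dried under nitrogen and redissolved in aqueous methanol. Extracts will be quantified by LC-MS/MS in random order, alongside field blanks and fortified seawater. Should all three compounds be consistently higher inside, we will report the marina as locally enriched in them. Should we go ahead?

Extraction methods built around neutral compounds in fresh water deserve a second look when applied to an anionic, a cationic and a nonionic surfactant in seawater. Here, though, all three carry a dodecyl chain, and salt generally favors their retention on C18. The carbon cartridge provides a backup, and the water rinse removes most of the salt before it reaches the instrument.

Elution is less certain. The quaternary ammonium can cling to residual silanols, and dodecyl sulfate can bind strongly to graphitized carbon, so plain acetonitrile may recover them incompletely. However, each labeled analogue is added before extraction and should suffer the same losses, as well as much the same ion suppression from dirtier marina water. Poor recovery would therefore cost sensitivity rather than create a difference between areas, and your fortified seawater will show whether enough signal remains.

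Filtration comes before the spike, so adsorption to glass fiber goes uncorrected, particularly for the cation. Seawater cations compete for those sites, though, and with matched salinity and equal volumes, the loss should be broadly similar in both areas. It could lower the absolute concentrations or distort the ratio, but it is unlikely to make the marina consistently higher for three differently charged compounds. Removing particle-bound material is appropriate because your question concerns the dissolved fraction.

Contamination from detergents and disinfectants is plausible for these analytes, but field blanks should expose it, and random run order keeps carryover from tracking location. Salinity matching also makes freshwater dilution a weak explanation, while six dates guard against a single passing discharge.

I would go ahead as planned. I am fairly confident that the remaining risks affect sensitivity and absolute accuracy more than the direction of the comparison. Consistently higher values, clear of the blanks, would support local enrichment over the period sampled, without establishing its source.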